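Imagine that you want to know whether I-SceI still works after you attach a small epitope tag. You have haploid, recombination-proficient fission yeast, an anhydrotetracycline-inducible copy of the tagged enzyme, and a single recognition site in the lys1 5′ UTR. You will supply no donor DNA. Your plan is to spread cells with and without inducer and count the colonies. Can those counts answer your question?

They can. Whenever you use death to report a break, ask whether the cell could survive by discarding the DNA around it. Beside gal1, about 50 kb from a dispensable chromosome end, nearly every cell survives efficient cutting. Those survivors lose about 20 kb inward and join one DUF999 repeat to another, and we think that is what rescues them. An active enzyme looks inactive there.

Now look at where your site is. It is in lys1, 10 kb from the centromere of chromosome I, with essential genes on both sides and no flanking direct repeats. Giving up the arm would be fatal, and there is no pair of repeats to anneal across the break. Cutting here greatly reduces survival, so you go ahead with the ordinary assay.

First, grow four strains. You need the tagged enzyme with the site, the untagged enzyme with the site, a strain with no enzyme, and a strain with the tagged enzyme but no site.

Second, count the cells and dilute them so that you will get well-separated colonies. Spread equal numbers on plates with no inducer and plates with 9 μM anhydrotetracycline, in replicate.

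Third, let the colonies grow, and for each strain divide the induced count by the uninduced count. That ratio is survival.

Fourth, read your controls. The no-enzyme strain tells you whether the inducer is harmful, and the no-site strain tells you whether the protein is harmful without its target. Both should plate about normally. The untagged enzyme shows you what good activity looks like. Do not expect bare agar, because some cells escape by other repair and roughly a quarter can still form colonies.

Finally, look at the tagged enzyme. If its counts drop sharply, and only when the site is present, conclude that it cuts and carry on with it.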